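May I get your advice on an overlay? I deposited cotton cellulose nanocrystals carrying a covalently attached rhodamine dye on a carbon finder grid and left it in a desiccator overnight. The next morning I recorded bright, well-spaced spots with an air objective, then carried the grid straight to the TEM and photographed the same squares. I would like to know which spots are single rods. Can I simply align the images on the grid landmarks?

Yes, go ahead. Correlation breaks down when a grid is imaged wet and then dries, because crystals can move and clump between pictures. That is when depositing them in about 1% gelatin helps. Your grid was already dry for the first image and the dye remained bright, so no drying step separates your two views.

Fit the overlay to several landmarks, allowing for rotation, scale and mirroring, and confirm it on groups of adjacent spots. Then count the rods at each position in TEM, since fluorescence cannot separate objects closer than about 200 nm.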